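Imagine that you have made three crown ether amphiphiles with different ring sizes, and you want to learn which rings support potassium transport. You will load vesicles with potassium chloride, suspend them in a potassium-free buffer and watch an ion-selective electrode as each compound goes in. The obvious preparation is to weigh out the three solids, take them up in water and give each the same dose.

Now, if one trace stays flat, you will want to blame the ring size. Before you do, consider how the compound was delivered. Leucine and phenylalanine urea-carboxylates release chloride from POPC vesicles when they come from a DMSO stock. From plain water, the account we have is that they show no significant transport. We don't know that crown ethers behave this way, but a missed transporter would spoil your whole argument about rings.

So begin with 5 mM stocks in DMSO, at ten molecules per hundred lipids, and subtract what the same volume of DMSO does alone.

Then test the solvent yourself, because laboratories have come to differing results. Take a crown and a dose that give a clear response. Make 5 mM stocks in DMSO, water and 95:5 water/ethanol, and see whether each has dissolved. Run triplicates on one vesicle batch, with blanks for each solvent, and write down solvent and stock concentration.

If an aqueous stock is just as good, you may use it, retesting its negatives from DMSO. If neither is, compare your three rings from DMSO.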